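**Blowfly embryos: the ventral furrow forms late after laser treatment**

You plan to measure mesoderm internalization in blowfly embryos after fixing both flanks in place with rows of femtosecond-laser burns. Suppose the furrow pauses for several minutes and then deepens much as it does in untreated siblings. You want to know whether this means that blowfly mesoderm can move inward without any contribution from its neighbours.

First find out whether the flanks were still held when the furrow deepened. In gastrulating Drosophila, cautery anchors focused 2–5 μm below the tissue surface resist, then detach, and more normal movement resumes. Those focused where the epithelium meets the vitelline membrane can hold throughout invagination. This comes from bench experience rather than a matched comparison, but work on the assumption that it applies to blowflies. Aiming roughly at the apical side leaves you unable to count on lasting restraint.

1. Make kymographs across the rows in your movies. Look for a stationary burn that starts travelling, or ectoderm tearing away from one. Interpret everything after such a release separately.
2. For new recordings, mount membrane-labelled embryos before the furrow forms, and fill the objective's back aperture.
3. Focus apically, as close to the vitelline membrane as you can. Take the most care over this step.
4. Start at 40 ms per spot and 200 mW average power at the back aperture. These are Drosophila settings for a 1,030 nm, 50 MHz laser and a 25×/1.1 NA water objective transmitting 63%.
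5. Build each row from anterior to posterior, refocusing as the egg curves. Allow 12–20 s per 150 μm, and expect bright fluorescence at the burns.
6. Image every 15–20 s until invagination is over, following every anchor.

Because the species differs, give several embryos an interface row on one flank and a matched row 2–5 μm deeper on the other, alternating sides. Expect the deeper row to release first. If it does not do so consistently, adjust dose and row position and look for tears beside the burns. Once you see the expected order, make all experimental rows at the interface and judge the mesoderm's independence only from frames in which both flanks remain held.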